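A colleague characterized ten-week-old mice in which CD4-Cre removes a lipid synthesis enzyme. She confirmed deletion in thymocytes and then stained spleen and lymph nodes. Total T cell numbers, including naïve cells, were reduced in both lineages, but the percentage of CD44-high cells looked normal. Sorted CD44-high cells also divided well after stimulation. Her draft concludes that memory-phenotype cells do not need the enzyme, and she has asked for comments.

The conclusion depends on the dividing cells lacking the enzyme, which has not been shown. When deletion handicaps T cells, the rare ones that Cre missed can expand and take over the CD44-high compartment. This can happen by ten weeks in both lineages, even with normal CD44-high percentages and excellent thymic deletion. Her assay may have measured cells with a working gene.

Before revising the draft, she should sort CD4 and CD8 cells into naïve, CD62L−CD44+, and CD62L+CD44+ fractions at the age she assayed, and test each for floxed and deleted alleles. Mixed fractions need qPCR of the floxed exon against an unaffected locus, calibrated to Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt). In homozygous floxed mice, a fraction between r and min(2r, 1) has an intact copy and must be excluded from mutant counts.

If the CD44-high cells are undeleted, her finding is that mutants fail to persist or compete. Testing whether established memory cells need the enzyme would require inducible deletion after a primary response.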